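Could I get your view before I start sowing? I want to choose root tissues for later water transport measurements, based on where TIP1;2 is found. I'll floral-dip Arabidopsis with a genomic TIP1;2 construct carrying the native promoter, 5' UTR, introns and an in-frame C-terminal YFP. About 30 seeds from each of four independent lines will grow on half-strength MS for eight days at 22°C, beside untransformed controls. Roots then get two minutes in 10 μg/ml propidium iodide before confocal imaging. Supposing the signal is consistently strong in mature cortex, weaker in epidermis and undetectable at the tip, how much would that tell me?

A genomic fusion with the native promoter, 5' UTR and introns retains most of the gene's likely regulation. The C-terminal YFP could still alter protein stability, but to invent this pattern it would have to change turnover several-fold in some tissues while sparing their neighbours. Tonoplast aquaporins generally tolerate such tags, and accumulation in mature, highly vacuolated cells suits their function, so this is unlikely. Signal outlining the vacuole, inside the propidium iodide-stained wall, would support normal targeting. Agreement among four lines separately makes insertion effects unlikely, and the untransformed roots account for autofluorescence.

Confocal signal also fades with depth. That favours the epidermis, however, so it cannot explain a brighter cortex beneath it or a dark surface at the tip. It would matter mainly when interpreting a faint stele.

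The result would therefore be good evidence that, in eight-day-old roots under these conditions, TIP1;2 is abundant in mature cortex, lower in epidermis and below detection at the tip. That is enough to go ahead and choose mature cortex, with epidermis as a lower-expression comparison. How much TIP1;2 contributes to water movement remains for the transport measurements, which should be sensitive to tonoplast permeability.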